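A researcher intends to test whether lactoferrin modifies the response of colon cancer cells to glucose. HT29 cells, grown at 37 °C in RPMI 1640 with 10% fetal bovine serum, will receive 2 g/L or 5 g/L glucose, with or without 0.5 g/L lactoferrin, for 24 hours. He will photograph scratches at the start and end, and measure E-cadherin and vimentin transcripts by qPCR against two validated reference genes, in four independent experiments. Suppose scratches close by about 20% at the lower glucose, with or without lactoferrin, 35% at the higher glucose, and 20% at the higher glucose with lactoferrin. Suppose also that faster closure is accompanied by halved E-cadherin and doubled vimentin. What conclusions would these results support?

Let's start with the pattern. Extra glucose adds 15 percentage points of closure without lactoferrin and none with it. If we later found that we had misread this, which step would be responsible?

One candidate is the scratch, because cells in 10% serum divide as well as move. However, 2 g/L is already about 11 mM glucose, so raising it is unlikely to accelerate division enough in one day to explain 75% more closure. The transcript changes also independently suggest a changed cell state. Division may contribute, so we should describe the measurement as closure. General lactoferrin toxicity fits poorly, since closure at the lower glucose is untouched.

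The other candidate is osmolarity, which reference genes cannot reveal. The extra 3 g/L adds about 17 mOsm, or roughly 6%. That is a mild change to which cells readily adjust, and an unlikely sole cause of twofold shifts in both markers, although matched mannitol would test it. Lactoferrin is present at only about 6 µM, so it cannot work by offsetting that osmolarity or by binding up the glucose.

We can therefore conclude that higher glucose speeds HT29 scratch closure, with transcript changes consistent with a partial epithelial-to-mesenchymal shift, and that 0.5 g/L lactoferrin prevents the extra closure without affecting the baseline. If the markers also stay at baseline with lactoferrin, as the pattern implies, it prevents that shift too. This supports lactoferrin modifying the glucose response, while leaving the mechanism and any effect on invasion open.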